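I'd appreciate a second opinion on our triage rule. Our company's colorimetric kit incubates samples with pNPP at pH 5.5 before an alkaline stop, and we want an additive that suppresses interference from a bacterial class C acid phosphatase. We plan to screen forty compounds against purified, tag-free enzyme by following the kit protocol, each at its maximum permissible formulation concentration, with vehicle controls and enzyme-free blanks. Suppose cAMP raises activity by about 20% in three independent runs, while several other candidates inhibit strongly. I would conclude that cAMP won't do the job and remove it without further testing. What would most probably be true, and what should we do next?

A 20% rise is modest, but three independent runs make noise an unlikely explanation. Could it conceal useful inhibition? If you needed, say, 80% suppression, the reading would be 0.2 of control, and you see 1.2. An artefact would have to supply a whole control's worth of colour. cAMP doesn't absorb appreciably at 405 nm, and your blanks cover coloured impurities and nonenzymatic pNPP breakdown. Releasing phosphate from cAMP or a contaminant wouldn't create yellow product either.

The increase could well be real. These enzymes work through a phosphorylated intermediate, and a compound that accepts the phosphate or speeds its hydrolysis can accelerate nitrophenol release. A little adenosine in the stock might do that, as might a small pH shift. I can't identify the mechanism from this result, but each would leave you with more interfering colour in the kit.

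Might cAMP inhibit under other conditions? A weak competitor could be masked by abundant pNPP, but that substrate concentration, pH and incubation time are the ones your product uses. You can't raise the dose, and although a lower dose could conceivably reverse the effect, strong inhibition there would need an unusual response curve that nothing here suggests. There is no tag to blame, and little reason to expect real samples to turn mild stimulation into dependable suppression.

Most probably, then, cAMP slightly increases nitrophenol release and is useless as your suppressor. I'd drop it without further testing, with good confidence. Take the strong inhibitors forward into real sample matrix, checking that they preserve the signal the kit is meant to measure.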